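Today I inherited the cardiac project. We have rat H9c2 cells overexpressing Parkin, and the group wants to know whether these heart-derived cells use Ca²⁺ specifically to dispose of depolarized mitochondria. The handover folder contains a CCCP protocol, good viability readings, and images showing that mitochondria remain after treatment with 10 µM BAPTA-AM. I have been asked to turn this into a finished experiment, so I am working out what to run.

I should choose the BAPTA-AM dose by measuring autophagic flux before collecting any more clearance images. The inherited concentration can halt general autophagy, which would leave mitochondria behind in perfectly viable cells. Nothing in the folder separates that from a specific effect.

1. I will compare vehicle with 2.5, 5 and 10 µM, loading identically for every assay. My first candidate is 5 µM, but its support comes from one human line, RPE1, without direct Ca²⁺ measurements. Rat cells may differ.

2. I will include the chelator during a 3 h pulse of 10 µM CCCP, then allow 21 h in fresh medium, checking that this schedule clears mitochondria in our controls.

3. On parallel plates, I will set up every dose with and without CCCP. Each condition needs two wells, one receiving 200 nM bafilomycin A1 for the final 2 h of the pulse.

4. I will blot for LC3, normalize for loading, and calculate flux = LC3-II with bafilomycin − LC3-II without it. A strong band alone could mean either more induction or less turnover.

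5. I will reject any dose that lowers flux, however good its images look. This is the decision that matters most. I need values close to vehicle across repeats, because a noisy, nonsignificant difference proves little.

6. At an acceptable dose, I will count the percentage of cells keeping more than five mitochondria. If only rejected doses block clearance, I will report that chelation cannot establish specificity here.

7. If inhibition remains, I will film fragmentation, Parkin recruitment and perinuclear clustering to locate it. I will also try equimolar EGTA-AM, which binds Ca²⁺ much more slowly. An effect of BAPTA alone would suggest fast, local signals, although off-target action would remain possible.

8. For genetic support, I will silence the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together, since removing one isoform can miss the effect.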